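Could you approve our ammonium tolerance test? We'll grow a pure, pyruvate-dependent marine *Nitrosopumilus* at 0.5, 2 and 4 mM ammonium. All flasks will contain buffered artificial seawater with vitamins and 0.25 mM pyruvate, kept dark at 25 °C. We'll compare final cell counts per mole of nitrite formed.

I'd change one thing. Your treatments raise the workload on a fixed ration, and deprivation is easily mistaken for harm from the treatment. Mouse pups weaned early onto recovery gel look stressed by maternal separation, yet stay near normal on chow, so poor nutrition may be responsible.

Your richer flasks could likewise exhaust their pyruvate, giving low yields that you would call ammonium toxicity.

In the related *Nitrososphaera viennensis*, pyruvate is consumed scavenging peroxide, and division can cease while nitrite still accumulates, probably because it runs short. The working rule there is one pyruvate per two ammonium. That is unproven for your isolate, so add matching flasks with 1 and 2 mM pyruvate at your two higher doses. If shortage is responsible, their counts should recover.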